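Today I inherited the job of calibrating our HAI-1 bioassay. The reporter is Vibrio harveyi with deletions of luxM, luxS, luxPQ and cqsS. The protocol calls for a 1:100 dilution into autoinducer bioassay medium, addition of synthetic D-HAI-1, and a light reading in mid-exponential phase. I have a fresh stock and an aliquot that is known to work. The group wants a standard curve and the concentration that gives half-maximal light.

Can I expect a useful curve from one signal in such young cultures? That would worry me in a plain luxM luxS mutant. There, AI-2 is missing and CAI-1 has had little time to build up, so their receptors go on phosphorylating the relay. HAI-1 alone can then yield roughly a thousandth of the light that AI-2 does.

This reporter, however, has lost luxPQ and cqsS. LuxN is the only one of the three receptors left, so there are no empty partners to oppose it. The cells can still make CAI-1, but they lack its receptor. An ordinary single-signal titration is the right experiment, and I have no reason to scale my expectations down or add AI-2.

First, I'll make threefold dilutions of the fresh stock from 10 µM to below 1 nM, keeping the solvent constant. I'll include vehicle wells, cell-free blanks and the proven aliquot as a positive control.

Second, I'll add the diluted cells to triplicate wells and measure light and optical density at the usual mid-exponential point.

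Third, I'll subtract the blanks and divide light by optical density to obtain R for each well.

Fourth, I'll fit R = bottom + (top − bottom) × c^n / (EC50^n + c^n), where c is the HAI-1 concentration and n describes the steepness. EC50 is the half-maximal concentration that the group wants.

Fifth, I'll check that the first plate covers both plateaus and shift the doses if necessary. HAI-1 responses are not consistent from lab to lab, so I should establish our range myself. If the proven aliquot lights the cells and the fresh stock does not, I can reasonably suspect the fresh stock.

Finally, I'll repeat the titration with independent cultures and report the EC50 with its uncertainty, along with the strain, medium and read time.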